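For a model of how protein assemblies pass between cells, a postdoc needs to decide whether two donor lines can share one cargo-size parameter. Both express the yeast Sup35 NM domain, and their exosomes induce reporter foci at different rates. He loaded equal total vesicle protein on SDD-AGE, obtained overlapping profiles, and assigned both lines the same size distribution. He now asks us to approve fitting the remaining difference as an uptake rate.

Hold off on the fit, and remeasure cargo size by cross-linking intact exosomes before adding detergent. SDD-AGE shows SDS-resistant polymers but loses fragile assemblies and barely resolves small ones. The lines could differ greatly in oligomers, and the model would mislabel any resulting effect as uptake. A filter trap would not settle this, because it favors large aggregates.

Suspend the vesicles in PBS, free of amine buffers. Equalize NM itself, since equal total protein can hide a severalfold difference. Combine 10 µL of vesicles with 5 µL of freshly diluted 0.015% glutaraldehyde to reach 0.005%. After 15 minutes at 37°C, add 1 µL of 1 M Tris-HCl, pH 8. Denature in SDS sample buffer and run a 4–12% Bis-Tris gel. Wet-transfer all of it, including the top, to PVDF and probe for NM.

The essential control is exosomes from cells with only soluble NM, cross-linked beside their lysate. The lysate should lack multimers, but the exosomes may smear, so smeared signal cannot automatically enter the model as aggregate. Also check loading with untreated aliquots and probe for a vesicle marker. Sonicate another aliquot before cross-linking, as persistent bands are unlikely to reflect mere confinement. Cross-link 10 µg of each donor lysate too, remembering that similar lysates do not imply similar vesicles.

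Assign bands using subunit number ≈ apparent band mass ÷ apparent monomer mass. Across independent preparations, calculate the proportion of each lane in monomer, discrete oligomers, and larger species. Share the parameter only if these agree as well as the SDD-AGE profiles do.

Treat the proportions as comparative, because incomplete cross-linking lowers apparent size, bound partners shift bands, and large polymers remain unresolved. Finally, count particles and include vesicle output in the model. Small oligomers have not been proven to seed better, and unequal release could also explain the rates.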